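Atomic force microscopy is meant to reveal a molecule's architecture by tracing its surface. On septin proteins purified from bacteria, it finds evenly spaced lumps that look like parts of the protein. They are probably bacterial lipid, and confirming that takes chemical analysis. A contour can be recorded faithfully and still leave open what produced it.

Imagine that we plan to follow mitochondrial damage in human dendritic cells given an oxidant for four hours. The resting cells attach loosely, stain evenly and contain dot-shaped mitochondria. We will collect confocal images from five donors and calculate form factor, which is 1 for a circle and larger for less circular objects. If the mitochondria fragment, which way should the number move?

Once again, a contour is being asked to reveal its own origin, and whatever mimics the expected structure will be given its name. Biologists habitually call a high-scoring mitochondrion fused, much as they might call a lump a protein domain. Yet a dot pinching in two is also less circular. The resemblance to septins is one of logic only, and chemistry won't help, since both candidates are mitochondria. With dots already near the bottom of the scale, the score can hardly drop, and damage could be announced as fusion.

So be prepared for an increase. In acid-stressed macrophages, limited evidence links higher form factor to smaller mitochondria, probably because dots bud as they divide. To learn whether dendritic cells follow suit, inspect the high scorers for buds and dumbbells, then measure size by electron microscopy at four hours. Take the longest diameter of 100–150 profiles per condition across the donors. A shift towards smaller profiles supports fragmentation even if form factor has climbed.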